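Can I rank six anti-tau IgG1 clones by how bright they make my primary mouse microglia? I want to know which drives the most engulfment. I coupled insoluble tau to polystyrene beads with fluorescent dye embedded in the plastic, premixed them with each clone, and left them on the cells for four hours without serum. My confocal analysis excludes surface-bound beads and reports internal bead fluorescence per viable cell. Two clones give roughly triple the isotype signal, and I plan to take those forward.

Yes, brighter means more engulfment in your assay, and those two are reasonable picks.

Brightness becomes misleading when the measured material is destroyed during the incubation. If you immunostain tau after hours of low-dose exposure, you see uptake minus degradation. An antibody that engages Fcγ receptors can then leave microglia dimmer than control, while a poor clearer leaves them bright. Your signal, however, comes from dye inside polystyrene. Lysosomes can digest the tau coating, but the bead and its fluorescence remain, so efficient digestion does not erase the record of entry.

Go ahead with the usual analysis. Subtract the background from cells without beads, divide each clone's internal fluorescence per viable cell by the matched isotype value, and rank from highest to lowest. Keep the bead-to-cell ratio constant, check the images for clumping, and repeat over several antibody concentrations in independent cell preparations. You have already dealt with beads stuck to the surface. Report the result as increased engulfment of tau-coated beads, which answers the question you asked.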